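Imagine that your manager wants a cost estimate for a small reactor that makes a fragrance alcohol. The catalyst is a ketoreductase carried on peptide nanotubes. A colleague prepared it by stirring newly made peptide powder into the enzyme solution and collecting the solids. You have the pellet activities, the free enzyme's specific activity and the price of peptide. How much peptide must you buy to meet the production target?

You will want to divide the required activity by the activity per milligram of scaffold. But look at where that denominator came from. The enzyme sat in unassembled peptide, and those loose molecules can inhibit an enzyme that works perfectly well on finished tubes. Your order could be around ten times too large. An older jar, partly assembled on the shelf, might give you a different budget altogether.

We know this behavior from RubisCO, so test your reductase. Assay it in buffer, with freshly dissolved peptide, and with the same concentration of isolated tubes.

If only the fresh peptide hurts, remake the catalyst. Give an oppositely charged peptide three days to assemble on its own. Spin it cold for an hour at about 400,000 g, pour off the monomer, and resuspend in clean buffer. Now add enzyme at several loads, leave it for 16–20 hours at 4 °C, and collect and assay the tubes. Once independent batches agree, divide your target by that activity per milligram, and build your estimate from there.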